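About a dozen mostly water-repelling residues can ruin the display of a receptor fragment on yeast. With them attached, little protein reaches the surface, and antibodies that recognise its fold scarcely bind. Trimming them helps, probably by reducing aggregation. The transferable idea is that an unwanted appendage can conceal the competence of everything joined to it.

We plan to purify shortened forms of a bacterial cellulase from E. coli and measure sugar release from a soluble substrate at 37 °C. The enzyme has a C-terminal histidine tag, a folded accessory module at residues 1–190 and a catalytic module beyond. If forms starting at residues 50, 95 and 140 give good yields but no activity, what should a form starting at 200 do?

The first three forms all carry an incomplete structure, and such leftovers can misfold or interfere with an adjoining one. Match the parts:

- The receptor's folded portion corresponds to the catalytic module.
- The troublesome residues correspond to the remains of the accessory module.
- Lost antibody binding corresponds to lost sugar release.

Predicting a fourth failure could thus mean discarding a usable enzyme. Good yields give little reassurance, since quantity does not establish folding.

The form starting at 200 might be active, because a complete deletion can work where partial ones do not. For this cellulase that remains a possibility to test, as the catalytic module could truly depend on its neighbour. Purify forms starting near 191, 200 and 210. Assay equal molar amounts beside the full-length enzyme and a mock purification, incubating long enough to see weak activity. Confirm any activity with an independent preparation before concluding that the module is unnecessary on this substrate.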